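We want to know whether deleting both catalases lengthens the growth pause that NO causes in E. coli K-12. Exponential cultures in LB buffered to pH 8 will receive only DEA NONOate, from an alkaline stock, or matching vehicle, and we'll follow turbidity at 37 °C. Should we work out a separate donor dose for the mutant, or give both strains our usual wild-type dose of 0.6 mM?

The alkali in the stock would worry many people, but your buffer and vehicle control take care of it.

A subtler issue is reusing a dose after deleting one of the agent's targets, which can leave opposing actions in balance and make a real effect vanish. That happens when catalase mutants are challenged with peroxide. Low NO promotes killing, whereas 0.6 mM donor also protects, possibly by binding iron, and conceals the sensitization.

Both of those actions, however, are changes in peroxide killing, and your cultures get no peroxide challenge. There is no such killing for NO to enhance or relieve. You are simply asking whether two strains recover differently from one exposure, and separate doses would confound that comparison. Give both 0.6 mM, and measure each strain's delay against its own vehicle control.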